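When can a procedure be trusted to have reached every cell? Small tracer injections meant to mark cortical neurons projecting to lower brain regions miss the earliest-born group. Anyone who assigns all unmarked neurons to the other class may get their birth order backwards.

Likewise, cultured cells given three or more premixed plasmids often express only some, for unknown reasons. Counting by one marker overestimates the fully expressing cells and understates their output. The mechanisms differ, but both errors come from assuming coverage without scoring it.

**Exercise**

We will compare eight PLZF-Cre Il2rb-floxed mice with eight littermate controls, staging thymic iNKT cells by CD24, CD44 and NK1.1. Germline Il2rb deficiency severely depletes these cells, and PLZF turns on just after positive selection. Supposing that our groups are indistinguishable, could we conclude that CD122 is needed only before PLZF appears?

**Solution**

The argument dates a loss from the moment its tool switches on. Wherever a tool acts unevenly, unaffected cells get counted as affected, and their normal behaviour misleads. Like the tracer, deletion largely misses one group, here stage 0. Like the single marker, the mouse's genotype certifies too many cells. We could wrongly exclude a later role for CD122.

PLZF-Cre removes Il2rb gradually and incompletely, and deleted cells retain some receptor, which probably accounts for normal populations. Better identification of deleted cells is therefore insufficient. Measure both deletion and surface CD122 at stages 0 to 3 against stage-matched controls, and test cytokine-induced STAT5 phosphorylation, which should reveal remaining signalling. While protein persists, you cannot distinguish a requirement that has passed from one still being met. Report tolerance of the measured loss.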